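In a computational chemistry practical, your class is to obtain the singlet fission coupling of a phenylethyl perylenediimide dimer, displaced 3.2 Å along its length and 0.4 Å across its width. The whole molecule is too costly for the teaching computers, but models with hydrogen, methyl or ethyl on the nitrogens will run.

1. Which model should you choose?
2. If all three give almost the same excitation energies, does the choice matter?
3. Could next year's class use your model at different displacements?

1. Choose ethyl. In this packing it reproduces the full phenylethyl coupling to about one part in ten, whereas hydrogen and methyl both fall about 40% short.
2. Yes. Shortening this dye's chains barely affects its excitation energies, even as it weakens the link between the excited singlet and the triplet pair.
3. Only after a check, because ethyl's accuracy at other displacements remains an open question. Have the instructor compute ethyl and full-chain couplings on a larger machine, with identical geometry and method, and lengthen the cap until they agree.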